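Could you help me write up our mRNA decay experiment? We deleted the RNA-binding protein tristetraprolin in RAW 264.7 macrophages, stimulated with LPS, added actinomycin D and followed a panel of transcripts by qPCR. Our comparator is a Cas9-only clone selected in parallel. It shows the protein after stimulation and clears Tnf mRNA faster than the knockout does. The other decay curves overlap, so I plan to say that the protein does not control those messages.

That claim depends on your comparator making a normal amount of tristetraprolin. Cas9-selected clones can make far less than the starting line and still perform the protein's best-known job. A little might suffice for Tnf while leaving less sensitive messages as stable as they are in the knockout. This kind of shortfall is documented in just one cell line, so treat it as something to test.

1. Stimulate the original macrophages, several Cas9-only clones and the knockout together. Run them on a single gel with a dilution ladder of the original cells' lysate, probing for the protein, a loading marker and an LPS response marker. This step matters most.

2. Repeat the chase in the original cells and in clones that approach their expression, including several established targets.

3. If the original cells differ from both of your current clones, restore the protein in the knockout at increasing doses up to the original level. That separates dosage from other clonal changes.

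4. Deplete it acutely in the original cells, since clones can adapt.

For now, write that decay was indistinguishable between these clones and that control at normal expression is untested.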